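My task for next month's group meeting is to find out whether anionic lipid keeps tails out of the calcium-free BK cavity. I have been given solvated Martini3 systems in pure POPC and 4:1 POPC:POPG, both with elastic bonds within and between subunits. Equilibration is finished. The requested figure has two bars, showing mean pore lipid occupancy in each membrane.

I need four bars, because hydration could decide the answer. Atomistic calcium-free BK tends to dry, whereas this network may keep it wet. Drying could raise occupancy sharply and erase any POPG effect.

I will pair each wet system with one whose cavity water is removed and kept out by a water-only spherical flat-bottomed restraint, using radius −1.1 nm in GROMACS and reference coordinates at the cavity centre. All four get backbone restraints of 1 kJ/mol/nm². Calling the dry pair closed remains tentative, so I will check against atomistic water and tail counts.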